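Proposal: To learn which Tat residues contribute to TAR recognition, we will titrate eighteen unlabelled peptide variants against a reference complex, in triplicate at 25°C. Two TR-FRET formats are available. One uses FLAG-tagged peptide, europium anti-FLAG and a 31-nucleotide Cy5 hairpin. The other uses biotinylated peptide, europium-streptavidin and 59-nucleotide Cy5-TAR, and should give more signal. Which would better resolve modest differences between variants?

Review: Every comparison will rest on one tagged reference behaving like the natural complex. Extra material on a molecule can create interactions, which are then credited to the molecule itself. Yeast geneticists meet this when a protein with a tag on its end rescues a defect and the untagged protein does not, although the mechanism there is unknown.

Your equivalent of that false rescue is the extra brightness. With Tat and TAR, streptavidin detection gives largely nonspecific signal whichever partner bears the biotin. Clustering on its four binding sites is a plausible, unproven explanation. Even a several-thousandfold competitor excess suppresses the signal poorly, so strong and weak variants would look alike and you would overlook important residues. The longer RNA adds signal that doesn't need the binding bulge.

Take the FLAG format with the short hairpin. Expect only about five to ten times background, but a signal that competitors can remove. Start with 50 nM of each partner, incubate with competitor for 30 minutes, add 2.5 nM antibody, and read 30 minutes later. Before ranking anything, verify that bulge deletion and arginine substitution in the labelled partners each lower the signal toward background, and that unlabelled wild types compete while those mutants, unlabelled, do not.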